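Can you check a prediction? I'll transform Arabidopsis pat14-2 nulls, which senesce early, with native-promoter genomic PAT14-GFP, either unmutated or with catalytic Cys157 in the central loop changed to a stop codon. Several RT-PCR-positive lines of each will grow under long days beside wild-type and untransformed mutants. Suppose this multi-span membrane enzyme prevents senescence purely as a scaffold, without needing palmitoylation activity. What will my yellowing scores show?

The wrong conclusion to worry about is that PAT14 needs catalysis, reached because the unmutated construct rescues and the altered one fails. Working backwards, your controls cannot see whether the altered protein is intact. A stop at codon 157 ends translation after residue 156, removing the rest of the catalytic domain, the later membrane spans, the C-terminal tail and the GFP. RT-PCR can still be positive, even if nonsense-mediated decay lowers the transcript.

Could the fragment still act as a scaffold? It would have to fold, reach the right membrane and retain all the necessary contacts with much of the protein missing, which is unlikely. Stop-codon readthrough is also usually far too rare to help.

So even if your scaffold hypothesis is true, expect the stop lines to yellow early, like untransformed pat14-2, while the unmutated lines resemble wild type. A requirement for catalysis predicts the same scores, so this comparison cannot separate the two. Use C157S or C157A instead, and confirm full-length protein and normal GFP localization, since a substitution can occasionally disturb folding. Under your hypothesis, those lines should stay green as long as wild type.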